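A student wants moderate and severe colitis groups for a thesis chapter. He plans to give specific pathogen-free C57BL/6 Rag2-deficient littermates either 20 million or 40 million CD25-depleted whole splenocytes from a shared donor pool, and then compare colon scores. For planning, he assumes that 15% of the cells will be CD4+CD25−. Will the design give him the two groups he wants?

**1. How many CD4+CD25− cells will each group receive, and what will happen to the mice?**

Multiply each total by 0.15. The first group receives 3 million and develops severe colitis. The second receives 6 million, gains weight and retains normal colons. His intended severe group will therefore be the healthy one.

The shared pool guarantees equal proportions, but absolute numbers decide this outcome. Disease is prevented when a sufficiently large conventional CD4 population is accompanied by B cells and by CD25−Foxp3+ Tregs, which CD25 depletion leaves behind. Only his larger dose meets all three conditions.

**2. Six million purified CD4+CD25− cells cause colitis. Why is that a poor guide to his experiment?**

Purified cells come without the B cells that protection requires, so their dose behavior does not carry over to whole spleen. Likewise, 6 million conventional cells sorted free of Foxp3+ cells cause disease even with B cells present.

These requirements are known, while the process behind them remains open. Protected mice build up more Tregs derived from conventional cells, which could account for their health. So could T cell competition combined with a restraining effect of B cells. His two-dose comparison would display the reversal without distinguishing those ideas.

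**3. What should he inject, and how should he assess it?**

He should drop the idea of grading severity by doubling whole splenocytes. For colitis, he should inject 20 million intravenously. Most such recipients die at four to five weeks, so he needs frequent checks and predefined humane endpoints. Colons should be scored blind on day 28, or at earlier euthanasia, because a good weight curve can conceal severe inflammation.

For a diseased group with twice the T cells, he should leave out B cells, giving either 6 million enriched CD4+CD25− cells or 20 million splenocytes counted after combined CD25 and B220 depletion.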